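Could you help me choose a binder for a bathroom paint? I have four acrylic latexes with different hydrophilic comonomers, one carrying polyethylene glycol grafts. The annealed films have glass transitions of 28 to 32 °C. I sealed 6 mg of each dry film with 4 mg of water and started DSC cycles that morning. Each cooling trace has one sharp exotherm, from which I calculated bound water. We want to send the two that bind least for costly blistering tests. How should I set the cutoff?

Hold off on the cutoff until you have remeasured films that have spent a week under water. Your present ranking may partly reflect how quickly water gets in. A morning in the pan, even with cycling, can understate bound water by anything from about a sixth to a half, enough to reorder your candidates. It can also leave out the colder exotherm from freezing bound water, which would explain your single peaks.

1. Cut fresh pieces with matching thickness and annealing history, and record their dry masses.
2. Keep them in excess deionized water at room temperature for seven days. Your decision depends most on this step.
3. Follow extra pieces on the balance each day. The grafted binder may keep gaining beyond ten days. If it has not leveled off, compare all four at seven days and flag that value as still rising.
4. Seal each soaked piece in a hermetic pan. Subtract its dry mass from its loaded mass to get total water.
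5. Program heating, cooling and heating between −60 and 60 °C at 5 °C/min, and analyze the cooling run that follows. On heating, both freezable populations melt together.
6. Integrate free water near −20 °C and freezing bound water at roughly −40 to −50 °C, counting both parts if a comonomer splits that signal.
7. Divide each heat by a stated crystallization enthalpy. Supercooled water releases about 290 J/g at −20 °C, so the customary 334 J/g overstates bound water.
8. Subtract free from total water to get bound water, then subtract freezing bound water to get the nonfreezing share. Divide by dry mass.
9. Confirm that bound water roughly follows weight gain, and extend the soak if a cold peak is still absent.

Then rank the binders, treating differences within replicate scatter as ties. Support for this procedure comes from a narrow range of acrylics, so the weighing check matters for yours.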